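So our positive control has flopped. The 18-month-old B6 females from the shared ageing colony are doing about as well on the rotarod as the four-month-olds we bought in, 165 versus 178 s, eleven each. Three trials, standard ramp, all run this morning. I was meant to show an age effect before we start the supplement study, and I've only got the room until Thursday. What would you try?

I'd run the same mice daily until Thursday. Three trials on one morning largely measure getting used to the rod, and young mice often pull ahead with practice, though old ones can also catch up. Use 4 to 40 rpm over 300 s, with four trials a day, 15 minutes apart, at the same hour and with ages mixed across runs. Decide now that your main comparison is each mouse's mean across days, and plot each trial too.

Before the next run, ask the colony manager whether the old mice have been on a rod or had running wheels. Shared animals often have a history, and a few rotarod sessions, even on another protocol and possibly months ago, may teach enough skill to hide an age effect. If so, naive old mice are the proper fix, as training both groups equally may still mask it. Check the young group's arrival date too, since they need one to two weeks to settle. If they've only just come, handle them daily and treat this week as provisional.

On the next run, watch for old mice riding round and young ones jumping off, as both shrink the gap. End trials at a fall or the first full passive rotation, and note jumps separately. Weigh everyone and plot latency against weight, because lean old females can do surprisingly well.

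If the groups still overlap after two more sessions, try something unfamiliar, such as rapid reversals if your rod allows. Fixed speeds of 16, 24 and 32 rpm, with two trials each, capped at 60 s, are another option, but practice can carry over, leaving a null ambiguous. Your fallback is foot slips on a narrow beam plus grip strength, which need little space.

The deficit at 18 months can be modest enough to miss with eleven per group. If it stays this small on unfamiliar tasks too, use older mice, around 22 to 24 months, or another primary outcome, because the supplement would have very little to rescue.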